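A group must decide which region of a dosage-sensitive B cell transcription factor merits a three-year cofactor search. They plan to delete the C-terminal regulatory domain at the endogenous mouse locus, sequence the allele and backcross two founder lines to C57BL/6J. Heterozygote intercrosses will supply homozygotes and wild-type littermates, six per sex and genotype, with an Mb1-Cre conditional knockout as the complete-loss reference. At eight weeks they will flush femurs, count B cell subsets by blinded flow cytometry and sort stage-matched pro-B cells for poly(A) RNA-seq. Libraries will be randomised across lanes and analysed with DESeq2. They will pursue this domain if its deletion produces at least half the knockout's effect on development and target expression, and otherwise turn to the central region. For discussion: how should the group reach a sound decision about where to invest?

The decision rule treats the size of the deletion phenotype as evidence that the missing domain does important regulatory work, potentially through cofactors. Several obvious threats to that inference are already covered. Allele sequencing and two backcrossed founder lines make unintended mutations an unlikely explanation. Littermates control for background, and sorting stage-matched pro-B cells reduces the chance of mistaking altered cell composition for altered transcription. The conditional knockout removes the gene later than a germline edit acts, but Mb1-Cre works early enough to provide a reasonable benchmark for pro-B cells.

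What remains unmeasured is how much protein the edited allele produces. Removing a terminal domain can impair folding, shorten protein lifetime or reduce nuclear accumulation. Because this factor is dosage-sensitive, even a moderate shortfall could disturb development and target expression enough to cross the halfway threshold. The group would then spend three years seeking partners for a region whose main contribution was maintaining protein abundance. Conversely, deleting a degradation signal could raise abundance and mask a real loss of activity, wrongly directing them to the central region.

The planned data cannot separate these possibilities. RNA sequencing would reveal reduced transcript levels, but normal messenger RNA does not guarantee normal protein. Both founder lines would share any instability caused by the deletion, and resemblance to the knockout is expected whether the protein is scarce or merely inactive.

The group should keep the design and add one requirement before applying its rule: quantify nuclear factor protein in stage-matched mutant and wild-type pro-B cells, using an antibody against a retained epitope and knockout cells to establish specificity. If abundance is comparable, the threshold is a reasonable guide to investment. If it differs materially, the decision should wait until mutant and full-length proteins have been compared at matched levels. Whether this deletion changes abundance is unknown, but the risk is substantial, and there is good reason for confidence that this inexpensive check is worth making first.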